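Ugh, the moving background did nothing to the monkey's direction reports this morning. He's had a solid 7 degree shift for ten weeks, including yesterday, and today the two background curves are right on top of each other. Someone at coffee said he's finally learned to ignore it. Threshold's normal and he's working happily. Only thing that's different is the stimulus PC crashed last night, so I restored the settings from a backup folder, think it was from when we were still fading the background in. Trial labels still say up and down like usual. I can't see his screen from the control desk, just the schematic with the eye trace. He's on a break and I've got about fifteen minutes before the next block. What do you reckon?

I reckon the backup restored a background contrast at or near zero, so he has nothing to ignore. The labels would still say up and down, and learning is very unlikely to erase ten weeks of bias overnight.

In your fifteen minutes:

- Save a copy of the current settings, then run an up and a down trial while you or a phone camera watch his actual screen. Check that the background is visible and moves both ways.
- Compare the settings with yesterday's, ideally from the data file header. Start with contrast or opacity, then speed, coherence and dot count.
- Restore yesterday's values, switch off any automatic fade, reload and look again. Check reward rules, gamma calibration and refresh rate too, since those may also have reverted.

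Then run the usual block, where I'd expect the 7 degrees to return. If you can't recover the values in time, extend his break rather than guess. If the display really matches yesterday's and the curves still overlap, check that the saved labels match the motion shown, and repeat tomorrow before changing his training.

Mark this morning's data as run on the wrong settings once confirmed, but keep them, as they may make a useful no-background control.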